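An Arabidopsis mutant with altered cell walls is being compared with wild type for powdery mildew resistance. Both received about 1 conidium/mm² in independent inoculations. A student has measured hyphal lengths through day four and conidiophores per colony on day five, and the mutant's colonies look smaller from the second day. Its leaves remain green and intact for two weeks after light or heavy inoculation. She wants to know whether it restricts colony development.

Compare the existing measurements between genotypes, using plants as replicates.

**1. When could this assay mislead?**

It can miss resistance accompanying late, infection-induced necrosis. Such mutants need about 100 conidia/mm² and day-seven counts per leaf area.

**2. Does that apply here?**

It does not. The leaves stay green at either dose, so there is no delayed tissue death to wait for.

**3. How should she finish?**

She should average hyphal length and conidiophores per colony for each plant. Consistently lower mutant values across inoculations demonstrate restricted early colony development.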